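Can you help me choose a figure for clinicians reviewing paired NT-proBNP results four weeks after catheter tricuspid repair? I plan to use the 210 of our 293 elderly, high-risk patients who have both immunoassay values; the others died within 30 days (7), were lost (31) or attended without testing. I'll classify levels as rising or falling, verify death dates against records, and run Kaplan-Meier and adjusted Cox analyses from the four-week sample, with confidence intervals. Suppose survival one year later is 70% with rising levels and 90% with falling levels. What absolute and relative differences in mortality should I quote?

I first wonder whether the 210 retested patients are representative. The seven early deaths essentially fall outside the question, which concerns patients alive at four weeks, and starting the clock at that sample avoids immortal time bias. The 31 lost and 45 untested patients could be sicker or healthier, but that alone would mainly shift overall mortality. To erase the contrast, they would need a strongly reversed association. With similar proportions rising and falling, that would be a roughly 55-point difference in the opposite direction, which I find implausible. I would compare their baseline characteristics and state who was included.

I also need to keep risks and hazards apart. Mortality is 30% versus 10%, whereas proportional hazards would imply an unadjusted hazard ratio of ln(0.70)/ln(0.90), about 3.4. The adjusted value must come from the Cox model.

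I would quote an absolute difference of 20 percentage points and a relative risk of 3.0, each with its confidence interval. For clinicians, I would write: "Among patients retested four weeks after repair, an estimated 30 in 100 with rising NT-proBNP died during the following year, compared with 10 in 100 with falling levels." I would present this as a prognostic association and report the adjusted hazard ratio separately.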